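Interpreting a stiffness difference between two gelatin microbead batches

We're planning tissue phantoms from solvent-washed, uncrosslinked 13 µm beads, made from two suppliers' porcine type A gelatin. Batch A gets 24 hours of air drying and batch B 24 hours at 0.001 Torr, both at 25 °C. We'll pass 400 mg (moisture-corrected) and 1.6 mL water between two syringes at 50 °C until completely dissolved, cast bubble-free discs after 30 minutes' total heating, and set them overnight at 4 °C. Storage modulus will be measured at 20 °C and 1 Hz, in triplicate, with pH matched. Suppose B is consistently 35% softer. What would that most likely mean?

Your batches differ in both supplier and drying, so the question is which could plausibly leave a 35% difference after the beads have been dissolved and recast.

Residual water is the first candidate. Your gels are about 20% gelatin by weight, and modulus scales roughly with the square of concentration, so B would need about a fifth less gelatin to be that much softer. Air-dried gelatin holds perhaps 10 to 15% water, and you are correcting for it. Even without correction, the drier vacuum batch would give the stronger gel. Leftover wash solvent should also be minor after a day's escape from particles only 13 µm across.

The vacuum deserves a closer look, because severe dehydration can crosslink gelatin, and beads this small dry quickly. However, that condensation chemistry is normally driven at well above 100 °C, and should be very limited after one day at 25 °C. Substantial crosslinking would leave swollen, insoluble beads that withheld gelatin from the surrounding network. Given that yours dissolve completely, it is a poor explanation for losing the equivalent of a fifth of the material. Physical differences in porosity or helix content are erased on melting at 50 °C.

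Handling is similarly unconvincing. Thirty minutes at that temperature causes little hydrolysis, and both batches get the same heating, pH and overnight set. Gelatin is temperature sensitive at 20 °C, but small fluctuations between discs should mainly produce scatter, without consistently picking out B.

That leaves the starting material, where variation is easily large enough. Porcine type A specifies the animal and acid pretreatment, but covers a wide range of gel strengths. The gap between roughly 300 and 220 Bloom is about the size you describe, and even matching nominal grades can differ in chain length distribution and modulus at 20 °C.

I would read the result, with reasonable confidence, as supplier B providing a weaker-gelling gelatin, probably with fewer long, intact chains, and the drying method contributing little.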